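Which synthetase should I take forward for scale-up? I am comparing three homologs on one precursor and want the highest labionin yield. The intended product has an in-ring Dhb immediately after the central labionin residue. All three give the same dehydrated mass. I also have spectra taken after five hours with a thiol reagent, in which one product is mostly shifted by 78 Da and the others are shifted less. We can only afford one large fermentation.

Most people would pick the enzyme whose product labels least, reasoning that cyclization consumes dehydroalanine and buries Dhb beside a quaternary carbon. That could discard your best enzyme. Labionin can switch on the reactivity of that Dhb, probably by straining it. Correct product can become over 70% labeled under conditions that leave linear Dhb alone.

Rank the enzymes by direct evidence instead. Look for no iodoacetamide adduct (+57.02 Da) and little fragmentation within the ring. Then hydrolyze equal amounts, derivatize, and compare labionin by LC-MS, which distinguishes it from isobaric lanthionine plus dehydroalanine.

Afterward, repeat the labeling with 10 µM peptide and 10 mM β-mercaptoethanol in 20 mM Tris, pH 8.0, at 37 °C. On verified labionin, one adduct that grows between one and five hours fits activated Dhb. Weak labeling might even mean that an enzyme has added histidine to Dhb, which intact mass cannot reveal.

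The activation is documented for just one scaffold, so check yours against a dehydrated control whose ring-forming residues are alanines.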